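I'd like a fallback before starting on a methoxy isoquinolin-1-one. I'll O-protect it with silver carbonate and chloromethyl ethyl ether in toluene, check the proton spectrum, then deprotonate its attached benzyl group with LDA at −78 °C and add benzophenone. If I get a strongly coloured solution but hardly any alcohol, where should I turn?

Most would blame enolisation of the ketone, but benzophenone cannot enolise. Notice instead that you are steering between neighbouring atoms with a rule developed for other reaction partners. Change the way the partner reacts, and the steering may reverse.

Methoxy 2-pyridones show this: silver and your chloride can give purely N-protected material, probably because the electrophile is so cation-like. That material colours with LDA yet gives no adduct. Your lactam might do likewise, leading you to blame a sound lithiation, although fused rings can behave differently.

Settle the attachment before touching the LDA step. Look for the protecting methylene carbon near 91 ppm (oxygen) or 71–78 ppm (nitrogen), and confirm by HMBC. If it is on nitrogen, drop the silver and try dry DMF at 0.3 M, with 2 equivalents of diisopropylethylamine and 3 of the carcinogenic chloride, for 3 hours at room temperature. The roughly 4:1 preference for oxygen in a pyridone may not carry over, so measure your own ratio and try the addition on each separated isomer.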